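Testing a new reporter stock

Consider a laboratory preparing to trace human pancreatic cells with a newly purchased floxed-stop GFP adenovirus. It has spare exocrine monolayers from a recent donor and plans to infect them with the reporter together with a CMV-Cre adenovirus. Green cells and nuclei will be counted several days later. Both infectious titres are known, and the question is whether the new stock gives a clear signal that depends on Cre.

Overnight transduction at 4°C is useful when Cre relies on the amylase promoter, which acinar cells silence during warm culture. In this example, CMV drives Cre whether or not the cells remain acinar, so standard infection is appropriate. Add each vector at the usual dose, calculating volume as multiplicity × cell number ÷ titre. Incubate overnight at 37°C, wash, feed and count about three days later. Include uninfected and reporter-only wells. Clear fluorescence with both vectors, against little or none in these controls, shows that the reporter responds to Cre.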